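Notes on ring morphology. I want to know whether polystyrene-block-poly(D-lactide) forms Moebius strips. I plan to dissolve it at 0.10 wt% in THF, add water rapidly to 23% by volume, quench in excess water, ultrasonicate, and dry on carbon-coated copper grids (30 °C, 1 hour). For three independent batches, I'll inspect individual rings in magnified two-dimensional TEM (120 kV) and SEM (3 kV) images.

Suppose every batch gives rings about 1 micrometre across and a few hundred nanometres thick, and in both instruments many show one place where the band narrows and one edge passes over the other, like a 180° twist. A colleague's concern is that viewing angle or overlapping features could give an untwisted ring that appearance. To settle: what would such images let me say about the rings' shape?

Let's draw an untwisted band and tilt it. We generally get two narrow places on opposite sides, and an elliptical outline. To get just one, we need a local fold, lump or overlap. Micrometre rings should mostly settle flat, and chance overlaps should vary in number and leave extra outlines or loose ends. They would have to mimic a single clean crossover in many rings across three batches, which is unlikely.

Could both instruments share the error? Both may look from above, but TEM sums through the thickness, whereas 3 kV SEM mainly shows the surface. At a few hundred nanometres thick, we can readily see which edge lies on top, so SEM addresses the main ambiguity in TEM.

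Both also see dried material, so their agreement doesn't cancel drying effects. However, the water quench removes THF from the polymer, and 30 °C is well below either block's glass transition. We wouldn't expect much reshaping.

We can therefore reasonably say that many of the prepared rings have a real half-twist, with Moebius strips the best reading. We should show the band continuing through the crossover and report the fraction of such rings. A tilt series would trace the hidden underside directly, but we would expect it to confirm the twist.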